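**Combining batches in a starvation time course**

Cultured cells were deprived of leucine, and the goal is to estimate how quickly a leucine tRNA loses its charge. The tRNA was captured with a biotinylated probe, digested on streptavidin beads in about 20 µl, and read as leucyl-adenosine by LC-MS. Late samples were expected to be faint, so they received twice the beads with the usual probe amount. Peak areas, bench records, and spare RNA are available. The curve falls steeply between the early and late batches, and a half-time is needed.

An acyl-adenosine peak reflects release from the beads as well as how much charged tRNA was captured. Beyond the capacity needed for the probe, doubling beads in a small digest can lower the peak two- to threefold. Here that would mimic loss of charging and make the half-time look too short.

**Check:** Work out the required milligrams as 1.25 × pmol of probe ÷ rated oligonucleotide capacity in pmol/mg. If the early batch already had about that much, treat the late batch as suspect.

**Remedy:** Evidence for the size of the loss is narrow, so do not apply a correction factor. Assay pooled RNA at 0.5, 1, and 2 times the calculated mass, with three tubes each, and select the lightest loading with close to the highest signal. Remeasure the whole course at that loading. To bring faint samples into range, increase RNA equally at all time points.

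**Fit:** Divide the combined isomer areas by the internal standard area, and multiply by total supernatant volume over aliquot volume. Estimate the half-time from the remeasured series only.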